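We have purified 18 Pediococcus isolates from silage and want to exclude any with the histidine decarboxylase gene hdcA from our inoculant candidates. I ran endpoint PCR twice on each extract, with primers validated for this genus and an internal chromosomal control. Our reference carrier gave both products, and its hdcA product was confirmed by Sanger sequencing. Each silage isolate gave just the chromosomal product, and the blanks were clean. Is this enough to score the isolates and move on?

Endpoint PCR detects even traces of template, so a repeatable band with the right sequence can come from an isolate that lacks the gene. That is why positives from mixed communities need their copies per genome measured by qPCR, or their genomes sequenced.

Your isolates gave no hdcA band, so there is no positive for trace DNA to explain. The internal control shows that the extracts amplify, and the carrier shows that the assay works. Record all 18 as PCR-negative for hdcA and continue with your usual candidate testing.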